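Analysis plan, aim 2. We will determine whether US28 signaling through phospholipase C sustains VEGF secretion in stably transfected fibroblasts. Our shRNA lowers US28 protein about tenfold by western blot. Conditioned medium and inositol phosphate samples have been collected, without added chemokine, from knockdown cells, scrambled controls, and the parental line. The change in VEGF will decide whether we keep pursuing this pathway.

The usual analysis equates 90% knockdown with 90% less signaling, but US28 behaves as though it has spare receptors, even without ligand. About half the signal may remain, and even undetectable protein can signal strongly. Because that estimate rests on limited evidence, we will calculate remaining activity from label-normalized inositol phosphates as (knockdown − parental)/(scrambled − parental). We will interpret VEGF against this fraction. A small fall in secretion will not end the project, and any conclusion that US28 is dispensable will require receptor-null cells.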